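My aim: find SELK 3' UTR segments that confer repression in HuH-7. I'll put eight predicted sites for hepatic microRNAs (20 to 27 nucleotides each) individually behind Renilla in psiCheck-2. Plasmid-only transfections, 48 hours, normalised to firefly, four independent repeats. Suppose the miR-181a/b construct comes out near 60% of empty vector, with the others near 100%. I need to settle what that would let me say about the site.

Let's start with what the ratio measures. Renilla carries the insert, and firefly comes from the same plasmid, so delivery and cell number largely cancel. Transfection reagent, serum, lysis buffer and substrates are shared by all the constructs. The insert sits after the stop codon, so it doesn't change the enzyme. For handling to explain our result, it would have to lower one construct's ratio by 40% in four repeats while sparing seven similar ones. That is unlikely, provided the clone is sequence-verified and the plasmid preparations are comparable.

Could adding any short sequence disturb the reporter? The seven constructs near 100% argue strongly against that. This particular insert could create a motif at a cloning junction or recruit an RNA-binding protein, but we can check the junctions directly, and protein-mediated repression would still be repression by the segment. That possibility limits only what we say about mechanism.

What else does the plasmid do? It makes abundant transcript, which can outnumber a scarce endogenous microRNA. That would weaken repression, so it can't explain our positive result, although it could hide weak sites among the negatives. Since we add no mimic, the effect we see comes from factors HuH-7 already has.

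So we can say that this SELK segment, containing a predicted miR-181a/b site, is sufficient to reduce reporter expression by about 40% in HuH-7, while the other seven show no detectable effect under these conditions. That meets your aim, and endogenous miR-181 is the leading explanation. To name it as the cause, we would want a seed mutation and a miR-181 inhibitor each to relieve the repression. To extend the claim to SELK itself, we would mutate the site in the full 3' UTR and check whether the inhibitor raises endogenous SELK.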